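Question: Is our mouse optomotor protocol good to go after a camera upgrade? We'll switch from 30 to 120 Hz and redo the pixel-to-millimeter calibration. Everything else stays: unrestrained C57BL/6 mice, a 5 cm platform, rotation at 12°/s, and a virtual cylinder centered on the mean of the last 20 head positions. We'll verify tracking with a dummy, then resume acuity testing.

Best answer: A changed image scale is the obvious hazard with a new camera, and you're recalibrating for that. Less obviously, you're speeding up a feedback path with an animal inside it. Adjustments that were gentle enough to ignore can become abrupt enough to prompt movement, which then requires more adjusting.

Your averaging window will shrink from about 0.7 seconds to 0.17. The stripe expansion that accompanies each recentering will therefore be more sudden, and fast shifts can agitate mice, probably by resembling a looming object. A startled mouse drags the cylinder along and gets startled again. The evidence is only qualitative, but you could see acuity fall in animals whose sight hasn't changed. A dummy will reveal none of this.

The recentering needs to stay slow, however good the camera is. Raise the window to 80 frames to preserve its duration, with rotation and scoring angles bypassing it. Then try live mice while saving head and center traces. If sudden head movements follow shifts and launch new ones, increase the window in small steps until they no longer do. Resume testing with that one value across all groups.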